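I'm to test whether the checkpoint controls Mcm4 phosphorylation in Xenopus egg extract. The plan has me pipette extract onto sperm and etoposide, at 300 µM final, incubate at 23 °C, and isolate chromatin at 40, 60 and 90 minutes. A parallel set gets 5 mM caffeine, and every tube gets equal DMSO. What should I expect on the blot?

Solvent effects come to mind first, but DMSO is matched throughout. What gives me pause is that the drug will be there while the system puts itself together, and I'm reading it as a switch for one pathway. If it touches something else feeding my readout, I'll see the combined result under a single name. I remember that ranolazine ought to shorten mouse heart action potentials by blocking late sodium current, yet lengthens them, probably because it also affects unidentified currents.

My second process would be nuclear assembly. The analogy can't give me the direction, but etoposide can trap topoisomerase II on decondensing sperm, leaving undersized nuclei with less Cdc7. Ordinarily that kinase outruns the phosphatase recruited by the checkpoint, and with less of it the phosphatase probably wins. So I may see the Mcm4 shift fall and return with caffeine, and wrongly decide that the checkpoint does it unassisted. Cdc7 should stay low in caffeine, since its loss is checkpoint-independent.

Labs disagree here, so I'll check our extract with additions at 0, 15 and 30 minutes, measuring nuclear size and judging caffeine rescue separately for Cdc7 and Mcm4. For the real test I'll add sperm first, confirm nuclei under the microscope, and give etoposide at about 30 minutes. I'll verify checkpoint activation, and expect a roughly normal shift.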